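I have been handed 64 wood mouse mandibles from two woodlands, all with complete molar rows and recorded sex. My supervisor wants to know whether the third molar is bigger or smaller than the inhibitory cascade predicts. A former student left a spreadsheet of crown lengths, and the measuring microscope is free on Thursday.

The spreadsheet would give me an answer today, but area could give the opposite one on these very teeth. A broad second molar raises the area prediction, and a narrow third lowers the observed area, while length registers neither. Neither measure is established as better, so I need that microscope.

I will take replicated maximum lengths and widths and multiply them for area. After comparing sexes and woodlands, I will calculate D = (M3 − 2M2 + M1)/M1 twice per mouse, once from lengths and once from areas, and bootstrap a 95% interval for each mean. Each measure also gets its own reduced major axis regression of M3/M1 on M2/M1, to compare with slope 2 and intercept −1.

My summary will give one direction for length and one for area. I can shorten that to "bigger" only if both intervals lie above zero, or "smaller" if both lie below. Otherwise I will examine width ratios before suggesting any developmental explanation. The evidence for reversal comes from one species, so my mice may well show agreement.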